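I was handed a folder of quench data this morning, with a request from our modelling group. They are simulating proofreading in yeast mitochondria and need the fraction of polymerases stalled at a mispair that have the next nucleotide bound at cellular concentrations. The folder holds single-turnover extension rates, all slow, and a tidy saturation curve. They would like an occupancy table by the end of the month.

Occupancy is [N]/(net Kd + [N]), where [N] is free nucleotide, so my whole table rests on one constant. Do I actually have it? All I have is the concentration giving half the maximal rate. Slow chemistry tempts me to equate them, but rates may go on rising after the site fills, perhaps through a second, loosely bound nucleotide. If my constant were tenfold too large, I would call a half-occupied enzyme about 9% occupied.

So I need a binding experiment first. I'll use a fingers-domain fluorophore, verify activity and fidelity, and titrate enzyme on excess dideoxy-terminated DNA, beginning far below the kinetic midpoint and correcting for dilution and inner-filter absorption. Removing the hydroxyl could itself change binding, so I'll also run stopped-flow series with both primers and fit those traces together with matching quench data.

Activation has been inferred for just one polymerase and mismatch, and I'll include it only if simpler schemes fail. The modellers will get occupancies from the normal-primer fit. Until then, the folder's number is labelled Km.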